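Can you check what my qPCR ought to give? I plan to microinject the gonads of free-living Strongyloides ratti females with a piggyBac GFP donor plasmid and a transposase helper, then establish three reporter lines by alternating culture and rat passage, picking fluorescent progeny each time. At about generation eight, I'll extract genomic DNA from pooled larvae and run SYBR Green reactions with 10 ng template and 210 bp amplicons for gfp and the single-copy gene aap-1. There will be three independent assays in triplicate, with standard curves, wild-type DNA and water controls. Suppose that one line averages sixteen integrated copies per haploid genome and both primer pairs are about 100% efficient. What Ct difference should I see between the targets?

Sixteen gfp copies for each aap-1 copy amounts to four doublings, so I need to see whether anything in the preparation would disturb that ratio.

The donor plasmid is my first thought, because it can also form extrachromosomal arrays, and the primers cannot distinguish those from integrated gfp. To move the result by a full cycle, arrays would have to contribute another sixteen copies per haploid genome across the pool. That could matter in the first generation. In Strongyloides, however, non-integrated transgenes are inherited unreliably and are generally silenced after the F1, so picking fluorescent progeny selects for integrants. After about eight generations of passage, I would expect little array contribution.

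Then there is the dye. SYBR Green reports the amount of double-stranded DNA, so a longer product can cross the threshold earlier at the same copy number. Both amplicons are 210 bp, which removes that bias. Base composition can still affect brightness, but it would take a twofold difference to shift a whole cycle, and I would roughly expect a few tenths at most.

Finally, larvae recovered from faecal culture can bring bacterial or rat DNA into the extraction, so the 10 ng may not all be worm DNA. That delays both targets equally and cancels in the difference. With a genome of roughly 43 Mb, 10 ng represents around 200,000 haploid genomes, so even considerable dilution leaves plenty of template.

I expect gfp to cross the threshold about four cycles before aap-1, so Ct(gfp) minus Ct(aap-1) should be about −4. For example, if aap-1 comes up at 20, gfp should come up near 16. Wild-type DNA should give aap-1 but no specific gfp product, and water should give neither.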